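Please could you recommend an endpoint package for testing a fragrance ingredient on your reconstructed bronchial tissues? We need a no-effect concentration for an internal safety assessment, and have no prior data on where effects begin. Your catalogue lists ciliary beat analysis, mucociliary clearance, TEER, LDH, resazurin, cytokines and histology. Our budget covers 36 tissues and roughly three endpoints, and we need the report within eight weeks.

I would recommend TEER, ciliary beat analysis and cytokines (IL-8 and IL-6), with resazurin as an inexpensive survival check on the same tissues. The first three cover barrier integrity, ciliary function and inflammation, which often change before cells die. Ciliary analysis should include active area as well as frequency, because surviving cilia can beat normally in damaged tissue. Both readings can mislead in largely dead tissue, and TEER alone cannot tell dead from leaky, hence the resazurin.

With no prior data, split the study into two stages. Use 12 tissues for range finding, with five concentrations at tenfold spacing plus vehicle, in duplicate, working down from the highest soluble concentration. TEER, ciliary readings and resazurin are enough at this stage. Use the remaining 24 for five concentrations at roughly threefold spacing around the first effect, plus vehicle, untreated and positive controls, all in triplicate.

A reasonable default is a 24 hour apical exposure, with TEER and ciliary readings before and afterwards, cytokines measured in the basal medium, and resazurin last. Fragrances are volatile, so dose groups and controls need separate plates to prevent vapour transfer. Allow about two weeks for range finding, three for the main study and two for reporting, leaving one spare, subject to tissue availability.

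I would also fix the tissues at the end, so that histology can be added to resolve a borderline result. If the assessment concerns daily exposure, use repeated dosing over five days and consider histology in place of cytokines. LDH is the economical substitute if cell damage is your main concern or the budget is tight. Mucociliary clearance is usually too variable for such small groups.

The result would be the highest tested concentration below the first meaningful change in any endpoint, using criteria agreed beforehand, with a benchmark concentration if the data allow. Tissues with both low viability and collapsed TEER would be reported as cytotoxic and left out of the ciliary curves. The result would apply to that donor and exposure schedule, and should also be expressed per tissue area for comparison with human exposure. To get started, please send the safety data sheet, solubility, vapour pressure and intended use levels.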